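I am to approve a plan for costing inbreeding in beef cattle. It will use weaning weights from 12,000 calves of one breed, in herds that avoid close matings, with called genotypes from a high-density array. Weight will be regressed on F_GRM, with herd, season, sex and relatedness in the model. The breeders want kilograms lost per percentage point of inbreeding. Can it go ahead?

The predictor here is an indirect reading of whatever does the damage. Any scatter in such a reading that has no bearing on the outcome pulls the coefficient towards zero, and extra records don't pull it back.

F_GRM follows common alleles. In humans, the harmful recessives appear to be mostly rare, so lucky matches at common markers act as measurement error. If these cattle are similar, we would price inbreeding too cheaply. That is only a suspicion. Findings are mixed even in people, and heavy use of a few bulls can make harmful alleles common, which could favour F_GRM.

I will ask for F_ROH, the share of the autosomes in long homozygous runs, before signing. The human settings, at least 1.5 Mb and 50 SNPs per run, are a starting point that needs revalidating, with the cattle autosomal length as denominator. We will fit the measures separately and together. If my suspicion holds, the F_GRM slope should be near var(F_ROH)/var(F_GRM) times the F_ROH slope, and F_ROH should dominate the joint fit. In that case the breeders get the F_ROH figure.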